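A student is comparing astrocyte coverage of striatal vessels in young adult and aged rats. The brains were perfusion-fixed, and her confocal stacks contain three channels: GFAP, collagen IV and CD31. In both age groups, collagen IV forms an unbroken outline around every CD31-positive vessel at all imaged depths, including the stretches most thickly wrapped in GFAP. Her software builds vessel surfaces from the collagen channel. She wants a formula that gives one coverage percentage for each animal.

Start with how a piece of vessel enters the data. It is counted only if the vessel stain reveals it. Let f be the fraction of surface that the stain misses, m the coverage of that missed surface, and v the coverage of the visible surface. Weighting each part by its area gives

True coverage = (1 − f)v + fm.

The software returns v, so its shortfall is f(m − v). An error requires both that some surface is missed and that the missed surface differs in coverage from the rest. Those conditions can be met in perfusion-fixed adult rat brain, where heavily GFAP-wrapped segments often stain poorly for collagen IV. A collagen mask then reads low, and another label must supply the surface.

Here, CD31 identifies vessels independently, and collagen IV follows all of them through the thickest GFAP at both ages. Thus f is effectively zero, true coverage equals v, and the student can use her collagen mask as planned.

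1. Segment the collagen IV channel with a consistent rule and build the outer vessel surface. Keep GFAP out of this step so that the denominator does not depend on it.
2. Segment GFAP using the same criteria in both age groups.
3. Measure the offset between the collagen surface and clearly apposed astrocyte processes. Choose a contact distance from that offset and hold it constant.
4. Across each rat's stacks, sum the vessel area lying within that distance of GFAP, and call it C. Sum the total vessel area, and call it A.
5. Calculate coverage = 100 × C / A.
6. Compare the ages using one value per rat, because vessels from the same brain are not independent replicates.

The resulting percentage describes contact by GFAP-positive processes over the sampled vessel surface, and it needs no correction for unstained segments.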